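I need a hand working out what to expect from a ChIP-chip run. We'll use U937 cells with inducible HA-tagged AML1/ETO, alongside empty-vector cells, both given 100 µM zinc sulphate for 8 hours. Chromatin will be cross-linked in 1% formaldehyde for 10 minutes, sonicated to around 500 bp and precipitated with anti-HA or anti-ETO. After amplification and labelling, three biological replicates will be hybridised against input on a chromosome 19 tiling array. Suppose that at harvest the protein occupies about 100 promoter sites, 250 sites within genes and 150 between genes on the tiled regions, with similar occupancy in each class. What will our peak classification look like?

Let's put the true distribution on the board first. We have 500 occupied sites, of which 20% are at promoters, 50% within genes and 30% between genes. For our peaks to look different, something must add or lose sites unevenly across those classes.

We might worry that zinc induction makes enough fusion protein to spill onto weak sites outside promoters. That could matter if we were extrapolating to patient cells with lower expression. Here, though, our 500 sites are what the protein occupies at harvest, so any spillover is already counted. Occupancy is also similar across classes, so we have no weak non-promoter class poised to drop below threshold.

Next comes recovery. Open, GC-rich promoters can shear, amplify and hybridise differently from other DNA, and active chromatin can come down nonspecifically. Input corrects much of the representation bias, the zinc-treated empty-vector cells expose antibody background, and agreement between anti-HA and anti-ETO adds confidence. For promoters to make up even half our peaks, we would have to recover them four times as efficiently as everything else. A residual bias of, say, 1.5-fold would only take them from 20% to about 27%. Missing repeat regions don't enter into it, because we counted sites on the tiled regions.

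Lastly, chromosome 19 is gene-dense, and 500 bp fragments blur positions by a few hundred bases. Some sites near boundaries will change class, but with consistent promoter definitions this should be a small minority.

We should therefore expect roughly 20% promoter, 50% intragenic and 30% intergenic peaks with either antibody, approaching 100, 250 and 150 if detection is efficient, and proportionally fewer otherwise. About four-fifths of the peaks will lie outside promoters, faithfully reflecting where the protein sits on the tiled chromosome in these induced cells.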